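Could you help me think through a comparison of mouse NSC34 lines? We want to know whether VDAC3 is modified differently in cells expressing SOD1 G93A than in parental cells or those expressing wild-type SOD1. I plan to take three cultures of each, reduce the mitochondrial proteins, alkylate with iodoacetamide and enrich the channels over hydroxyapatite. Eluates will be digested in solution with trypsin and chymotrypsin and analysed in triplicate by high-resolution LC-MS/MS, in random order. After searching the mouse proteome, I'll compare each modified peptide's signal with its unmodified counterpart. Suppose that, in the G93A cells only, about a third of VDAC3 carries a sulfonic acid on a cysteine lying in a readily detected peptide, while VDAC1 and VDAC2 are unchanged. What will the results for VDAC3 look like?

The three VDACs will come through hydroxyapatite together, so it is fair to ask whether a peptide assigned to VDAC3 could belong to another isoform. That would matter only if the peptide spanning this cysteine were identical between them. They share roughly 70% of their sequence, so most peptides of useful length differ, and high-resolution MS/MS readily separates them. A very short chymotryptic fragment could be ambiguous, but overlapping peptides should settle it, and your search will flag shared sequences. Misassignment is unlikely.

Preparation could also erase or create oxidation. However, a sulfonic acid is not reversed by DTT or TCEP and does not react with iodoacetamide, so it will survive. The remaining cysteines are capped before enrichment and digestion, which limits later oxidation. Any artefact would have to approach a third of this site to hide the difference, and mild handling should give far less, at similar levels in all three lines.

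The main limit is quantitative. A sulfonic acid adds a negative charge, changing retention and often lowering the response in positive mode, and it can alter nearby cleavage. This could shift the apparent occupancy appreciably, but is unlikely to conceal such an abundant form of a readily detected peptide.

With cysteine trioxidation and carbamidomethylation both set as variable modifications, you should see two forms of the VDAC3 peptide in G93A cells. One will carry the sulfonic acid (+47.985 Da) and the other carbamidomethyl (+57.021 Da), making the oxidised form about 9.04 Da lighter, with fragment ions locating the site. The alkylated form is your unmodified counterpart. Equal response would give a modified-to-unmodified ratio of about 0.5, though the measured value may well be lower. Parental and wild-type SOD1 cells should show almost entirely the alkylated form, and VDAC1 and VDAC2 should look alike across the lines.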